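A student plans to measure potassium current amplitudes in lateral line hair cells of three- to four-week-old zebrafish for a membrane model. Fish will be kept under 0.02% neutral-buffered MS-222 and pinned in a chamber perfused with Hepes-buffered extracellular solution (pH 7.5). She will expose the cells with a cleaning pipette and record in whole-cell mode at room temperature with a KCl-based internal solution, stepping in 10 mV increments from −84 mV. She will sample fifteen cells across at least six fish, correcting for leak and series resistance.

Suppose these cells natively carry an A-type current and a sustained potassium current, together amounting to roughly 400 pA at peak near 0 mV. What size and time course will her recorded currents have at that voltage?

Voltage clamp measures only the channels available under the recording conditions, and here those include continuous MS-222. It is used to block sodium channels, but local anaesthetics are poorly selective and can also inhibit potassium channels at high micromolar to millimolar concentrations. A 0.02% solution is about 0.8 mM, within that range, and the exposed hair cells sit directly in it. Buffering removes the acidity but leaves the drug active. Leak and series resistance corrections cannot restore blocked current, and averaging fifteen cells preserves a bias they all share.

The extent of block needs measuring, for example by applying and washing out MS-222 in a preparation from freshly killed fish. The model should use drug-free values.

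Near 0 mV, she will probably record a peak below the native 400 pA. The outward current should still rise quickly and decay towards a plateau, but the balance of transient and sustained components may be distorted if their sensitivities differ.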